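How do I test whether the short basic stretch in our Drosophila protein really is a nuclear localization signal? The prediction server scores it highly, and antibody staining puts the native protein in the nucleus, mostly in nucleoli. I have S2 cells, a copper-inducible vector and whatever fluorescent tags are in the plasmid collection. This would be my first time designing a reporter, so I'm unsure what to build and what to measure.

Test whether the stretch is sufficient to carry a cytoplasmic reporter into the nucleus, and whether your protein needs it to get there. Use a large reporter, because single GFP diffuses through nuclear pores, and a basic peptide can then hold it in nucleoli by binding RNA, mimicking import.

1. Build the reporter in your inducible vector from three tandem monomeric GFPs (about 80 kDa), checking the plasmid for lysine or arginine at GFP position 206. GFP-GST avoids cloning repeats, but it dimerizes, and pairing two copies of your stretch could strengthen weak binding, so it only shows that the stretch is sufficient in a dimer. Make four versions, carrying no insert, the SV40 large T NLS as a positive control, your stretch with about five native residues on either side, and that stretch with its key lysines and arginines changed to alanine. Put each insert at the same position.
2. Tag the full-length protein with one monomeric GFP, with and without the same mutations.
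3. Transfect, wait a day or two, and induce with 100 to 250 µM copper sulfate for 6 to 16 hours, aiming for modest expression.
4. Settle the cells for an hour on glass coated with 0.5 mg/ml concanavalin A, which spreads them and makes the cytoplasm much easier to measure. Add Hoechst and take unsaturated confocal sections through the nuclei. Red-tagged fibrillarin will mark nucleoli.
5. Subtract background and measure the ratio of nucleoplasmic to cytoplasmic mean intensity in 30 to 50 similarly dim cells per construct, in three transfections. Measure nucleolar enrichment separately.
6. Run an anti-GFP western blot, since cleaved GFP enters nuclei by itself.

A real NLS should give a ratio well above one, while the empty and mutant reporters stay mainly cytoplasmic. If the full-length mutant also turns cytoplasmic, the stretch is necessary too. If it stays nuclear, look for a second NLS or import with a partner, and if it only leaves nucleoli, the stretch contributes to nucleolar retention. Should the peptide fail in the reporter, try a 40 to 50 residue fragment, as you may have half of a bipartite signal.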